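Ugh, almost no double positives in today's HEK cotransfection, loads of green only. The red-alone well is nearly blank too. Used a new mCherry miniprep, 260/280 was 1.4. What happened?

The new mCherry miniprep is almost certainly the problem. Plenty of green means the cells and reagent are fine, and red failing alone rules out competition between plasmids. Clean DNA has a 260/280 of about 1.8 to 1.9, so 1.4 suggests either contamination, such as protein or phenol, or so little DNA that the reading is unreliable. Either way, you probably added much less plasmid than you thought.

The quickest check is to run a nominal 200 ng on a gel beside the same amount of your GFP plasmid, both uncut and with a diagnostic digest. A faint or missing band means the concentration was overestimated, which a Qubit reading would confirm. A strong band with the right digest points to contaminants inhibiting transfection, and a column cleanup or ethanol precipitation may rescue it. An unexpected pattern means a wrong or rearranged clone, so go back to a verified stock.

I'd make a fresh prep regardless. Grow a single colony overnight in 3 to 5 mL of LB with fresh antibiotic, avoid overloading the column, keep the white precipitate out, include the optional wash, and spin dry before eluting. Aim for at least 100 ng/µL from a high-copy plasmid, with a 260/230 around 2. An endotoxin-free midiprep is worthwhile if you'll use it often.

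For the repeat, use about 250 ng of each plasmid per well of a 24-well plate, with cells 70 to 80% confluent. Mix the two DNAs before adding reagent so they enter the same complexes, and most transfected cells should be double positive. Include a red-alone well, plus one with the old mCherry prep if any remains, and look at 24 to 48 hours.

If clean DNA still gives no red, check the filter set with a known red sample and sequence the whole plasmid, confirming that it has a mammalian promoter and isn't Cre-dependent or inducible.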